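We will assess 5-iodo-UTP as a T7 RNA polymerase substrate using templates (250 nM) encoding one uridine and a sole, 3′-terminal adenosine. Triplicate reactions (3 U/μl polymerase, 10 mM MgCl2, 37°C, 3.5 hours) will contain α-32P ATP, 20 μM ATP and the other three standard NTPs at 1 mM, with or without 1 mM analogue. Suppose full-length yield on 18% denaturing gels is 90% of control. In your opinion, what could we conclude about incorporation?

The other three standard NTPs are GTP, CTP and UTP, so the analogue reaction still contains 1 mM natural UTP. The polymerase can therefore fill the single uridine position without using 5-iodo-UTP at all. The terminal adenosine label shows that a transcript reached its end, but does not identify the nucleotide inserted on the way.

A yield of 90% would fit efficient incorporation just as well as complete rejection of the analogue. We could conclude only that adding 1 mM analogue does little to inhibit transcription. An iodinated transcript may migrate slightly more slowly, but that would be separate evidence requiring resolved bands.

The experiment should instead compare reactions containing UTP, 5-iodo-UTP in place of UTP, and neither, keeping the other nucleotides constant. The last reaction measures read-through from misincorporation or contaminating UTP. Strong full-length product with the analogue alone, and little with neither, would support incorporation. Mass spectrometry of a nonradioactive preparation could confirm it, since one iodouridine adds about 126 Da.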